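Can a product band appear when no product has formed? It can when the protein LC3B is being attached to lipid. A soluble intermediate can run at the product's position on a gel, making an inactive reaction look successful. Any method that reports only mobility is open to such substitution.

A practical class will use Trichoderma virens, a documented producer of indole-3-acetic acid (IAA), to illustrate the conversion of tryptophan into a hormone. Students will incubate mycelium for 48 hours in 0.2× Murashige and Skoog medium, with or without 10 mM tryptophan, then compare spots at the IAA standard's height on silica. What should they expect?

Here too, location stands in for identity, allowing a bystander to be scored as product. The silica replaces the gel, and another fungal metabolite replaces the intermediate. Students may find a spot that weakens with tryptophan and conclude that the precursor suppresses IAA synthesis.

They may actually have no detectable IAA. Documented producers can fail to yield it in this dilute medium, an unexplained fact that the analogy cannot predict. Add a matching pair of cultures in potato dextrose broth, where production is expected. Spray with van Urk–Salkowski reagent, and accept only spots that share the standard's colour and strengthen with tryptophan. Finally, test extracts from both media for auxin activity on DR5::GUS reporter seedlings.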